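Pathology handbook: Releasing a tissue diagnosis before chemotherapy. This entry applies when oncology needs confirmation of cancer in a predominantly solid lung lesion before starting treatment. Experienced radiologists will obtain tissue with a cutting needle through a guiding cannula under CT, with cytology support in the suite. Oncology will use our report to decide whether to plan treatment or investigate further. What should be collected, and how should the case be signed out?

1. Obtain two or three cores as the principal specimen. They detect about nine cancers in ten, so relying on them alone leaves the tenth patient waiting for treatment.
2. Have the radiologist aspirate through the cannula after coring, unless the patient is unstable. The aspirate probably captures tumor cells when cores are small or poorly placed.
3. Fix aspirate in 10% formalin and prepare a cell block, whatever the cores' quality. The block detects only about seven cancers in ten, but these include half of those that cores miss.
4. When infection is possible, reserve unfixed, sterile aspirate for tuberculosis PCR and mycobacterial/fungal culture, since formalin prevents culture. Stain the cores for organisms too.
5. Read both specimens before issuing a negative report. About a third of the cancers found only in the block accompany benign-reading cores.
6. If either is malignant, release a cancer diagnosis for treatment planning. If neither is, tell oncology that about one cancer in twenty is missed by both, and recommend resampling any lesion that remains suspicious.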